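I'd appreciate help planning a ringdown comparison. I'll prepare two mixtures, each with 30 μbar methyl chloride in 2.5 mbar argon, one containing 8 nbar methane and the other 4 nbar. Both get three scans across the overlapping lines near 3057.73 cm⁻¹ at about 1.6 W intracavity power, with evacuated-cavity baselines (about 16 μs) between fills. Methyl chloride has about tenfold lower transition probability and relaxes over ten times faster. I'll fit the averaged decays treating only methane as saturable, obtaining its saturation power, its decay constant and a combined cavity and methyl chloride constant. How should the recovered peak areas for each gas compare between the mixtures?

In a saturated ringdown, a saturable absorber is partly bleached early in the decay and recovers its full absorption as the light fades. A linear absorber adds the same loss rate throughout. The fit uses that difference in time dependence to separate overlapping lines.

This requires methyl chloride to stay essentially linear. Saturation power rises with relaxation rate and falls with transition probability, so its value should be roughly a hundred times methane's or more, leaving little curvature to be misassigned. The argon dominates collisions in both fills, so halving the trace methane changes neither the line widths nor the saturation power appreciably.

The methane peak area should therefore be about twice as large in the 8 nbar mixture as in the 4 nbar mixture, while the methyl chloride areas should be equal within your filling and fitting precision. Integrate methane's unsaturated decay rate across the scan for the first. For the second, subtract the empty-cavity rate, about 6.3 × 10⁴ s⁻¹, from the combined rate before integrating.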